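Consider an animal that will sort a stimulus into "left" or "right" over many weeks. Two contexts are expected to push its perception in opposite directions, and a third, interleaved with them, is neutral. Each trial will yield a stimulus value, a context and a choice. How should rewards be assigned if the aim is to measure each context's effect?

Let stimulus x produce the percept x − P plus Gaussian noise of standard deviation S. The observer answers "right" when this exceeds a shared criterion D. Allowing lapses gives

Pr(right) = λ1 + (1 − λ1 − λ2)Φ((x − P − D)/S),

where Φ is the cumulative normal and every parameter except D is context-specific. Fixing neutral P at zero identifies D.

The average percept changes sign at x = P, which is therefore where rewards should switch. Start at the means of moderately wide, informative priors. Once all stimulus-context pairs have appeared, refit jointly after each trial, rewarding "right" above P's posterior mean and "left" below it. Exclude D.

This preserves a constant bias in simulated learners with separate criteria, whereas physical rewards erase it and random rewards on ambiguous trials reduce it. A context-specific criterion enters the equation exactly as P does, so an already masked bias is unrecoverable.

Measured illusions can fall in monkeys too. Plot your animal's bias against neutral from the outset, and if it falls, test this rule against usual rewards on fresh, matched contexts.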